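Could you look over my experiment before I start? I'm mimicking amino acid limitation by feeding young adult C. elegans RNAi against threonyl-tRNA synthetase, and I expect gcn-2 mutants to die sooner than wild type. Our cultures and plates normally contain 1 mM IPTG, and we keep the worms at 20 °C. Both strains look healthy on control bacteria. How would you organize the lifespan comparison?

Calibrate the IPTG first. Your target is essential, and silencing it hard can kill both genotypes so quickly that any protection from GCN-2 disappears.

Try 0.1, 0.25 and 1 mM on wild type, with matching plates and a fixed induction time. Pick whichever shortens life by about a fifth or slightly less, treating that as a lightly tested guide. Then compare the genotypes by log-rank test at that dose and a nearby one, alongside identically induced empty vector. Should both still die early and together, lower the dose before accepting a negative.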